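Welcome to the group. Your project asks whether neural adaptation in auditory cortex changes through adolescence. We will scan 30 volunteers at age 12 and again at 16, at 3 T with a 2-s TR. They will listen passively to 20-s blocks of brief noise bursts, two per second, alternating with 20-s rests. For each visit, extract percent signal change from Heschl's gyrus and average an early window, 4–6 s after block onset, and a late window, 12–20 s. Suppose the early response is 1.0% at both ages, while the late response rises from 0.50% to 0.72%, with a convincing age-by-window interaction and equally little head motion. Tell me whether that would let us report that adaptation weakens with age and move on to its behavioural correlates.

On those numbers, the response falls by 50% within a block at age 12 and by 28% at 16, so let's ask what else could produce that change. Motion is equally low, which removes the usual developmental worry. A simple change in BOLD gain would scale both windows together, so we can let that go too. Scanner noise affects auditory cortex, but with the same sequence and sound delivery it gives us no particular reason to expect an age difference confined to the late window.

It is tempting to go further and say that the matched early responses rule out a vascular explanation. But what does each window measure? At 4 to 6 s we are sampling the rise and initial peak of the haemodynamic response. At 12 to 20 s we are sampling a plateau that also depends on slower adjustments of blood flow, volume and oxygen use. Even with perfectly constant neural activity, BOLD can overshoot and then sag, because the delayed undershoot from earlier sounds subtracts from the response to later ones. A smaller undershoot at 16 could therefore raise our late window while leaving the early one almost untouched. Since cerebral perfusion changes substantially through adolescence, we cannot assume that this shape stays fixed.

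Does the design separate the two accounts? Following the same children removes stable individual differences, but their vessels mature along with their neurons. The interaction tells us that the time course changed, which both accounts allow, and we have only one stimulus rate and block length to work with. A behavioural correlation would not settle it either, since behaviour and vascular function could both track puberty.

I am confident, then, that we could report a more sustained BOLD response at 16, but not yet weaker neural adaptation, although that may be the cause. As scanning has not started, we should add a short EEG session with the same noise trains at both ages and measure how the evoked responses decline over the 20 s. If that decline also lessens with age, we can make the adaptation claim and move on to behaviour.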